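Screening *Yersinia enterocolitica* assemblies with ABRicate and the Virulence Factor Database (VFDB) at 80% identity and 60% coverage misses *ail* across entire collections of genomes that carry it. The same screen still detects other virulence genes, so the output looks sound and the missing gene reads as a true absence. In practical experience, it also detects *ail* in *Y. pseudotuberculosis*. Neither hits for other genes nor a control from a related species validates a negative.

One possible cause is that the database's reference is too divergent from the *Y. enterocolitica* gene to pass the cutoffs. A fault in indexing, naming or output handling could also explain the miss. The following steps work in either case.

1. Call *ail* by annotating the assemblies and extracting the gene. Bakta 1.10.1 followed by an extraction script recovers carriers that the screen misses, at the cost of an extra analysis step.

2. If you want to rely on the screen alone, first run independently confirmed carriers from the *Y. enterocolitica* lineages you survey, plus a non-carrier, through your unchanged pipeline. If a carrier gives other expected genes, such as *ystA*, but no *ail*, treat your negatives as undetermined and annotate. This detects the problem without identifying its cause. If every carrier gives *ail* and the non-carrier does not, keep the screen for those lineages. After any other result, troubleshoot the run.

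3. Report the method behind each call, with software and database versions, thresholds and any control results. Describe unvalidated screen negatives as "not detected by the screen; carriage undetermined."

The miss is established for *ail* in biotypes 2/3, 4 and 5, with one database version at these thresholds. Do not assume that other releases, cutoffs, search tools or lineages, including biotype 1B, escape it. Biotype 1A usually lacks *ail*, so its negatives are usually right, but occasional carriers exist and could also be missed.

The screen remains appropriate for reporting strong, full-length hits, because this failure loses true hits without creating false ones. It also supports reporting *ystA* as absent from good biotype 1A assemblies, because it consistently finds that gene in *Y. enterocolitica* carriers. Use it alone for *ail* when your pipeline detects known carriers of the lineages you are surveying. Otherwise, annotate before reporting *ail* as absent.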